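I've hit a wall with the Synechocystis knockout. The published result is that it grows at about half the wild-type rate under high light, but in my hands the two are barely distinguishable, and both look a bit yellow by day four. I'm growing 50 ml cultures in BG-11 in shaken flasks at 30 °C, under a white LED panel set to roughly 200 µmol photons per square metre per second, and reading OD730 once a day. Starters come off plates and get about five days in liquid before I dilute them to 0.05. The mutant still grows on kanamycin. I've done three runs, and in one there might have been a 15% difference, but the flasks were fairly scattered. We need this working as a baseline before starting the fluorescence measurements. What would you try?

My best bet is that your cultures are short of CO2. In shaken flasks at that light, carbon supply can hold both strains to the same rate and hide the mutant's defect, and it would fit the wild type yellowing too. Incomplete segregation is the other main suspect, and I'd check it first because it only takes a day.

- Run a PCR across the insertion site and another within the deleted region, with wild type as a control. Synechocystis carries many genome copies, so kanamycin resistance doesn't prove the gene is gone. If a wild-type band remains, restreak on increasing kanamycin, up to about 100 µg/ml, until it disappears.
- Improve gas exchange with 25 to 30 ml in a 250 ml flask, a breathable closure and about 150 rpm. Ideally, supply 1 to 3% CO2, with 20 mM HEPES at pH 8. Otherwise, try 10 mM bicarbonate in buffered medium. Make fresh BG-11, since missing nitrate or iron also causes yellowing.
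- Your light may be too mild for the phenotype. Measure it at flask level and compare the intensity, lamp type and gassing with the paper's.

Next, run both strains in triplicate, with and without extra carbon, at about 50 µmol and at the published intensity. Five-day starters may be in different states, so subculture them once in low light and inoculate from an OD730 of about 0.5. Leave kanamycin out of the comparison, and rotate flask positions daily, since uneven light could explain your scatter. Read twice daily and fit rates below about OD 0.5, before self-shading protects the mutant. If carbon was limiting, the supplemented wild type should stay greener and pull ahead.

If a segregated mutant still matches a healthy wild type, suspect a suppressor or a different wild-type substrain. Go back to the earliest frozen stock, or request the authors' mutant and its parent, and compare them by spotting dilutions on plates under both light levels.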